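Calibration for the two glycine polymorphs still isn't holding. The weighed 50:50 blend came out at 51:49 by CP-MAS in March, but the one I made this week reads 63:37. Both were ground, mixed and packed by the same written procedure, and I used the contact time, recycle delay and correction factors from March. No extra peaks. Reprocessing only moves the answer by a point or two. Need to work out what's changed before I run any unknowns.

My best bet is that the proton T1 values have changed, so the March correction factors no longer apply. Gamma glycine normally relaxes much more slowly than alpha, and small differences in grinding can alter how much it recovers between scans. The alternative is that the blend really isn't 50:50.

I'll check in this order:

1. Relaxation. I'll measure proton T1 by saturation recovery through each carbonyl (alpha near 176.5 ppm, gamma near 174.6 ppm), then rerun this week's rotor at five times the longer value. The March saturation correction must come out for this comparison, leaving only the CP correction. If I get about 50:50, I'll keep the long delay, since the unknowns will have their own grinding histories.

2. Real conversion. Alpha can turn into gamma in humid storage, and grinding can also change the form. Neither need give extra peaks, because both forms are already present. I'll run each stock alone, before and after grinding. About a quarter of one would have had to convert, which should be obvious. A bad stock needs replacing and storing dry, while conversion on grinding calls for gentler preparation. If both are clean, powder diffraction will show whether the blend converted after mixing.

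3. CP conditions. The forms differ in proton T1 rho and CP response, so a drifted match or different temperature can favour one. I'll reoptimise the match at the March spinning speed and temperature, then run contact times from about 0.1 to 10 ms to derive new factors.

If I still have the March rotor, it's worth running first with the old settings. A result near 51:49 would clear the instrument, though a changed result could also mean that blend has aged.

Before any unknowns, I'll confirm the method on fresh 25:75, 50:50 and 75:25 blends, keeping one dry as a check for each session. If CP still won't repeat, I'll quantify by powder diffraction with Rietveld refinement.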